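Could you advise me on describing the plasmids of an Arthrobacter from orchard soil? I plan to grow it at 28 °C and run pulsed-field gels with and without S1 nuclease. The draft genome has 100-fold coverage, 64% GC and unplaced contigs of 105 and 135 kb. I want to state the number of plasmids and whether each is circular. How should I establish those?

Be careful about any count that rests on migration alone. When different things give the same reading, we tend to see only the one we had in mind. Plant biochemists meet this in leaves given beet pigment genes without the sugar-attaching enzyme. The product has betanin's mass and colour but is mainly an isomer, probably finished by a host enzyme.

Your contigs sound separable, but linear plasmids can assemble short. If the smaller is linear and really nearer 135 kb, and the larger is a circle that stays in the well until S1 opens it, you would see one band at the same height in both lanes. You might then dismiss a real plasmid as an assembly error. That is only a suspicion for your isolate, but you can test it.

Take such a band as a lower bound on the count. Try outward PCR from the contig ends and sequence any junction. Then probe a Southern blot of both lanes, wells and all, for each replicon separately. A retained circle should appear in the untreated well and the treated band. Some circles migrate even untreated, so finish by cutting each candidate at one site remote from its possible ends. A circle will give a single full-length fragment, and a linear plasmid two smaller ones.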